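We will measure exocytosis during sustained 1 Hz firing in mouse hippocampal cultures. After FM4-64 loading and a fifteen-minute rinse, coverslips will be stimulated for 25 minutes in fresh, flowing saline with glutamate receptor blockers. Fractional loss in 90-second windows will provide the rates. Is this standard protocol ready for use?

Not quite, because it assumes that a signal ends when the thing it marks does. Labels that survive longer exaggerate persistence, as when radioactive metal shed by dead cells makes injected cells seem to linger in blood. Here, vesicles that fuse but keep their dye would be scored as unused, lowering your rates.

Destaining measures exocytosis only if FM4-64 gets away before the membrane is recaptured. Neither the earlier rinse nor flow alone assures this. Include a β-cyclodextrin scavenger, Advasep-7 or Captisol, at roughly 1 mM from the rinse through the last stimulus. Since experience differs among labs, pilot FM4-64 with and without scavenger, alongside quickly dissociating FM2-10 with scavenger. Proceed once FM2-10 is no faster than scavenged FM4-64.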